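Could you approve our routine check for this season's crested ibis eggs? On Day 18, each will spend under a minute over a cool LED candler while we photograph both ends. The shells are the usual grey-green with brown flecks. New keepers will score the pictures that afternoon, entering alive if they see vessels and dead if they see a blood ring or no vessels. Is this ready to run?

Overheating needn't concern you with a cool lamp and so brief an exposure.

What holds me back is that death is the default whenever a beginner can't pick out thin lines against a busy background. A test built like that measures the clarity of the view as much as the state of the subject. Your flecked shells and the photography will probably obscure vessels, and you can't count on seeing blood rings either. Healthy eggs would land on the dead list and might be thrown away.

Please rewrite the sheet around the air-cell boundary, which is a better guide in ibis photographs. It could read: "Find the bright space at the blunt end. Enter ALIVE if its border is sharp and smooth, NOT ALIVE if it is blurred, and UNREADABLE if the picture is poor. Do not infer death from missing vessels." The second category will include infertile eggs.

Give the keepers Day 18 examples of known status, and try them blind on a separate set, because the rule hasn't been validated by itself and novices often disagree. Before any egg with a blurred border is discarded, have an experienced keeper candle it again for arrested growth, a shifting shadow, and fluid entering the air space on gentle tilting.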